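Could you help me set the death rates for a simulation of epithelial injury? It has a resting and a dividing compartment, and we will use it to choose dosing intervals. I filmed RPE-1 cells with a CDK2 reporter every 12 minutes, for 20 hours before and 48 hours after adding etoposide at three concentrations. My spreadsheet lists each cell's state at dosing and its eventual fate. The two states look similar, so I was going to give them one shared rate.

A cell that is cycling when DNA damage arrives often becomes quiescent afterward, and such cells tend to outlive those that keep going. Your dividing group is therefore probably a mixture:

S(initially cycling) = f × S(converting) + (1 − f) × S(persistent),

where S is survival and f is the fraction converting. If three quarters convert and survive like resting cells, only a quarter of the true gap shows. A shared rate could badly understate the risk to cells that continue dividing. Here is what I would do.

1. Return to the movies and extract the cytoplasmic-to-nuclear ratio for every founder and descendant through the last frame.

2. Label each lineage as already quiescent (low at dosing), converting (active at dosing, then low itself or in its daughters) or persistent (active until death or the end). Start with daughters staying at or below 0.5 from three hours after anaphase, or a fall below 0.6 without mitosis. Calibrate on untreated traces, and fix a rule for discordant sisters first.

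3. Score death as nuclear condensation without division, ending a lineage when its last member dies. At each concentration, report the class shares and three Kaplan–Meier curves alongside your present comparison. Since division gives a lineage extra chances, repeat with each cell's weight halved at division.

4. Choose a time by which most conversions have occurred, classify the cells then alive, and compare subsequent survival. Otherwise, early deaths pile up in the persistent class and inflate its rate. Disregard reporter drops immediately before death.

5. Run p21-knockout and wild-type cells with etoposide and vehicle. Protection predicts a knockout disadvantage beyond baseline, although p21's other functions prevent this from being proof.

Give the simulation a dose-dependent flow from dividing to resting, and separate death rates if step 4 supports them. Two days of imaging cannot tell you whether survivors regrow, so measure recovery after washout before choosing intervals.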